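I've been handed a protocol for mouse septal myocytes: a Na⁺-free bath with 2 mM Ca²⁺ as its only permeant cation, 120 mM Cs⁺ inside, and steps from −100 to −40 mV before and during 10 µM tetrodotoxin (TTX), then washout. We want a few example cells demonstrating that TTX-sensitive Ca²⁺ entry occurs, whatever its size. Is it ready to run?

I pause at the Cs⁺, a helper far more plentiful than the ion of interest. Abundance can turn a minor property into a major influence. In electron microscopy, the detergent that keeps a mutant calcium channel soluble probably also tips it open.

Here, Cs⁺ escapes through Na⁺ channels, and that outward current stays in the TTX subtraction. It shrinks the apparent Ca²⁺ current and can conceal it altogether in apical cells. To be misled, though, I'd have to be measuring size, comparing groups or claiming absence.

I only need positive examples. Efflux cannot manufacture an inward current, and septal cells still give a net inward signal at −40 mV with Cs⁺ inside. I'll run the protocol as written, and take an inward current that TTX reversibly blocks as the demonstration we want.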